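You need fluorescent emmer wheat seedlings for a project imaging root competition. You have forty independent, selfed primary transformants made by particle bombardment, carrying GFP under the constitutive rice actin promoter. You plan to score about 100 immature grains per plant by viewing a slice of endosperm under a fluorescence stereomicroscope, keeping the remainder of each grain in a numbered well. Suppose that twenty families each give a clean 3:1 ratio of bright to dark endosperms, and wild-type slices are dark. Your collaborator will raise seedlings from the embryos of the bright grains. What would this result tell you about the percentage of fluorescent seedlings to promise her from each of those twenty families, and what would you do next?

Scoring endosperm to predict an embryo works for an ordinary Mendelian marker because the two tissues inherit the same alleles, and because carrying the allele reliably produces the trait. I need both conditions here. The first holds: the egg and central cell derive from one megaspore, and the two sperm from one pollen grain. A bright endosperm should therefore almost always accompany a transgenic embryo. Maternal fluorescence would not segregate 3:1, and dark wild-type slices dispose of autofluorescence.

The ratio suggests one expressing locus, with about a third of the bright grains homozygous. A hundred grains distinguishes that well from 15:1. But one locus need not mean one copy. Bombardment often inserts linked, rearranged repeats, and additional silent loci would not appear in my count.

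That makes me doubt the second condition. Such repeats are prone to silencing, and endosperm is a terminal tissue with different dosage and generally lower DNA methylation than the embryo. A locus could stay bright there yet shut down in the embryo or growing seedling, possibly more readily in homozygotes. Calling the actin promoter constitutive does not protect it from silencing or from position effects in roots. A perfect endosperm ratio could thus coexist with all, some or none of a family's seedlings glowing, and twenty independent insertions need not behave alike.

Would PCR help? It would only confirm inheritance, which I already trust. My collaborator needs visible roots, and a dark transgenic root could be mistaken for its unlabelled competitor. Nothing I have scored so far measures expression in that tissue.

I am confident that nearly all embryos from bright grains will carry GFP, but I would promise no fluorescent percentage for any family. Silencing is a real risk whose frequency I cannot infer from these counts. Next I would germinate the numbered embryos, score each seedling's roots against wild type just before the competition experiment, and give her only those that visibly fluoresce.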